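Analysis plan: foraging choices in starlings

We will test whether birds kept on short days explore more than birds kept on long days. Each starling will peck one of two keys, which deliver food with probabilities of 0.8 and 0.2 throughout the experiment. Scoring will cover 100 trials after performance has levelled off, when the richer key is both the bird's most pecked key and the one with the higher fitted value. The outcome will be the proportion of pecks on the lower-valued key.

We will fit Q-learning to each bird, divide its lower-value pecks in the scoring window by 100, and compare these proportions between day lengths.

Such a score is ambiguous after a reversal, when the fitted values cross and pecks on a long-practised key start to count as exploration. Our reward probabilities stay fixed, and practice and value point to the same key throughout the scored period. A habitual peck therefore falls outside the count. We will use the standard exploration score and report the group difference with a 95% confidence interval.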